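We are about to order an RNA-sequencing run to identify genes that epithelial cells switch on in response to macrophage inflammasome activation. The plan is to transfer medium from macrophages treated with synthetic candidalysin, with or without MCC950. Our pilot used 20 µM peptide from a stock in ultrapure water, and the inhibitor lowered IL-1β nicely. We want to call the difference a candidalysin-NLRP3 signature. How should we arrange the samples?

Ordinarily you would replicate the pilot condition and sequence it, but that could give you a reproducible signature of particle uptake. Candidalysin in water can be largely a microparticle suspension, which both hides its potency and stimulates NLRP3. More replicates would not reveal this.

Settle the stimulus first. Add 302 µL of neat DMSO per mg of net dry peptide to make 1 mM. Do not try to rescue the aqueous stock. Titrate 0.1–10 µM on primed macrophages for three hours, at a matched and tolerated 1% DMSO. Measure IL-1β and LDH, and select a dose on the ascending slope, probably near or below 1 µM.

Check both preparations for particles at 200×. Then challenge each after one hour with 2 µM MCC950, including a nigericin control. Other laboratories' findings vary, so you need this result in your own cells.

If the microparticle-free response remains sensitive, sequence replicated vehicle and peptide conditions, each with and without inhibitor. If only the suspension is sensitive, reconsider the contrast before paying for libraries.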